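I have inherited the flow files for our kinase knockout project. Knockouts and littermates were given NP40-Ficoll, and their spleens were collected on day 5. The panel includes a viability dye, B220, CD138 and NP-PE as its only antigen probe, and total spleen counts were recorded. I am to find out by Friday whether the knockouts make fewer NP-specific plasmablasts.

The carrier is Ficoll, a polysaccharide, so there is no carrier protein response for NP cells to crowd out. Such heavy haptenation would worry me if I were testing NP against OVA in germinal centers, where overwhelming NP dominance can conceal altered competition. Then I would want lighter conjugates and both stains. Here, dense NP supplies the receptor crosslinking that drives the response, and one probe answers the question. I will gate live NP-binding CD138+ cells, convert frequencies to numbers per spleen, and compare log counts between genotypes as usual.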